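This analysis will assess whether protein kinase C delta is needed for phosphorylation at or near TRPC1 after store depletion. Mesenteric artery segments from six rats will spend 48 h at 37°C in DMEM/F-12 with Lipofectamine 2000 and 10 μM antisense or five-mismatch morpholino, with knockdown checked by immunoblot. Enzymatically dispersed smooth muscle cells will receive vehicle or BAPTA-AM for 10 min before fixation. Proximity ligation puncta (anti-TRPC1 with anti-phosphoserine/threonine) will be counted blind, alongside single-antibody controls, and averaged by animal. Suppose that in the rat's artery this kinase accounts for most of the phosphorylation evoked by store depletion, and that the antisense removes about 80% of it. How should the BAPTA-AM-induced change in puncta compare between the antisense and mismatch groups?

If I imagine this giving the wrong answer with a good blot and clean single-antibody controls, I first suspect the two days of culture. Both groups could drift together, and neither check would reveal it. To overturn the comparison, though, culture would have to abolish the response or hand it to another kinase. Smooth muscle left within its vessel wall generally keeps much of its phenotype over 48 h, and the mismatch group shares the exposure. I expect some change in amplitude at most, and a clear BAPTA-AM response in mismatch cells would show that the response survived.

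Next I wonder whether the remaining fifth of the kinase could do the whole job, or whether crowded puncta could conceal a reduction. Either would need substantial saturation, which nothing here suggests. Phosphatases continually oppose the kinase, so losing 80% should lower phosphorylation appreciably, although not necessarily in proportion. BAPTA should not itself disable the delta isoform, which is calcium independent.

I therefore expect a clear rise in puncta over vehicle with mismatch and a much smaller rise with antisense. As a rough illustration, if the kinase supplies 80–90% of the response and scales proportionally, about a third of the rise would remain. That would support its role in phosphorylation at or near TRPC1.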